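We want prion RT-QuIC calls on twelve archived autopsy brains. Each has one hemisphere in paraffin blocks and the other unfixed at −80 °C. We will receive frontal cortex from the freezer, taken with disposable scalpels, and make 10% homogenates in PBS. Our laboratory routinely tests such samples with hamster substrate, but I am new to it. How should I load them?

With archival material, I first ask whether processing has changed how the sample behaves when concentrated, since that decides which error to guard against. Fixed, dewaxed brain amplifies at 10⁻² to 10⁻³, probably because solvents extract inhibitors, and negatives can react there too. It needs clean microtome cuts and its own calling dilution.

Your pieces come from the unfixed hemisphere and meet no wax, solvent or microtome. The familiar rule therefore holds: concentrated frozen brain inhibits, and dilution relieves it. Make ordinary tenfold dilutions, counting your homogenate as 10⁻¹, load quadruplicates over your laboratory's established frozen-brain range, and score them with its usual controls and criteria.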